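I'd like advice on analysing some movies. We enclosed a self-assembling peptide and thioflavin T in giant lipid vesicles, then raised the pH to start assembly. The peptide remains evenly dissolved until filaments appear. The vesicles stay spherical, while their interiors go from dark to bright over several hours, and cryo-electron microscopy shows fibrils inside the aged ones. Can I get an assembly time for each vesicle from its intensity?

Yes, use the movies. Imaging can mislead when material first condenses into dense droplets, which may glow immediately and look unchanged as amyloid develops. That situation needs bulk kinetics. Your peptide goes from a dark solution straight to filaments, so there is no condensate glow to confuse the reading.

Measure mean interior intensity at fixed settings, leaving out the membrane rim, and subtract the value for peptide-free vesicles containing dye. For each vesicle, report the time from the pH change until the signal is halfway between baseline and plateau.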